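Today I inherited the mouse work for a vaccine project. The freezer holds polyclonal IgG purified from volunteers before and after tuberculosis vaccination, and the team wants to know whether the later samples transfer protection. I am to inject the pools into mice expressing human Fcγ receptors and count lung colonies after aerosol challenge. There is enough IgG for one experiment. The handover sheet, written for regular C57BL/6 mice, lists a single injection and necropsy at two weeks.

I will collect lungs at about three weeks and reserve enough IgG for two injections, on days −1 and 10. The sheet assumes wild-type bacterial burdens, but humanized mice can run lower at week two and only draw level around week four. If my pre-vaccination controls have few bacteria, I could use up irreplaceable material with little room to see a benefit.

Will the mice react against human IgG by then? I would expect that at four to five weeks, so it should not force an earlier finish. I will compare anti-human titers before dosing and at necropsy.

The amount needs separate thought. Two 50 μg intraperitoneal doses can suit a potent monoclonal, but only a fraction of my IgG is specific, and its effect may be small. I will size groups as 16 × (SD/difference)², using this line's log10 counts.

Support for day 21 is thin, and I cannot assume it is best for polyclonal material. Fortunately, checking the baseline costs no IgG. If animals are available, I will first compare seven or eight untreated mice per strain at each of weeks two, three and four, all from one aerosol run.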